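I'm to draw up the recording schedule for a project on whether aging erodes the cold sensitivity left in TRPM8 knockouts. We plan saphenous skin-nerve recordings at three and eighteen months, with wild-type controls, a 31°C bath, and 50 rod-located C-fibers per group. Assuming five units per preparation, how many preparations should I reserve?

Ten per group is the easy answer, but it assumes that 50 units chosen by touch represent everything that responds to cold. Small samples routinely drop uncommon types, and I can't measure the decline of something I never captured.

Knockout skin has a few unusually strong cold responders. Whether age affects them is unknown to me, but missing them would make young skin look too insensitive and could conceal a real loss. Replacing the old animals would take eighteen months.

Since the rod can miss these fibers even when they're mechanosensitive, probably because there are so few, I'll schedule two searches in every group. The ten preparations stay, for prevalence. On top of those I'll reserve enough to screen at least 100 filaments per group with ice passed just above the corium, using a pilot to learn our filaments per preparation. Both searches will start from 33–35°C, with equal effort at each age.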